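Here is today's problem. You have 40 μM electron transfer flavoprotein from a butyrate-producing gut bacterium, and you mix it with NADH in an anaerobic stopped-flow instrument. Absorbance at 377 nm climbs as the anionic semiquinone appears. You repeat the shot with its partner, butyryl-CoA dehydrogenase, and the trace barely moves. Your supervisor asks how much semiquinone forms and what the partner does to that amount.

Nearly everyone starts by fitting the data to spectra of the separate components. That takes care of NADH disappearing and hydroquinone appearing. But it assumes the radical looks the same inside a complex, and binding can dim it. You could have more semiquinone under that flat line than under the rising one.

So load a different syringe. Fill it with flavoprotein already titrated with dithionite to the top of its 377 nm peak, and shoot it against the partner, with no additional reductant. Look for a drop within milliseconds below the diluted sum of the two spectra. Even a few percent matters. Rule out partner reduction, and confirm by electron paramagnetic resonance, or EPR, that the radical is still there. The precedent is one pair of proteins, so you do need this test.

Next, freeze the finished NADH reactions, with and without partner, along with resting protein. Compare their doubly integrated EPR signals with known standards under identical, nonsaturating conditions. Subtract the background and divide by 40 μM. Give your supervisor those two yields, remembering that endpoints tell you nothing about rates.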